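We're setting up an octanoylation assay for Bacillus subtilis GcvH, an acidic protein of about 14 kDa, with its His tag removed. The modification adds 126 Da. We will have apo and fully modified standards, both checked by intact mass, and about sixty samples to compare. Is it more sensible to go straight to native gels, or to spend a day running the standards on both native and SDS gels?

Best answer: People often worry that a half-modified standard will confuse the bands, but your mass check covers that.

The detail I'd attend to is that the case for skipping one gel rests on a tiny weight difference, in a protein that is small and acidic. Such molecules bind detergent poorly and migrate in ways their weight doesn't predict. Your two forms might thus separate on the very gel that seems pointless, and you could commit sixty samples to the poorer method.

Spend the day. His-tagged E. coli GcvH runs visibly faster on 12% SDS-PAGE once octanoylated, and separates from its apo form better there than on a 12% native gel. The cause is unknown, so for your untagged homologue this is only grounds for suspicion, with no promise about size or direction. Run apo, modified and a 1:1 mixture on both gel types, starting at 12% and adjusting load and run length. Choose whichever splits the mixture more cleanly. If that is the SDS gel, quench samples directly in SDS loading buffer and let the standard identify the product, even if it is the lower band.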